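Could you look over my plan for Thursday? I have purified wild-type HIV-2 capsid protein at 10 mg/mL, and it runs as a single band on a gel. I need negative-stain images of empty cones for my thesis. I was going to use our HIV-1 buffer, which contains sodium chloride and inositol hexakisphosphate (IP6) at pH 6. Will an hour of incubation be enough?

Change the salt first. HIV-2 capsid protein generally stays unassembled in NaCl, even at 3 M with IP6, whereas glutamate works within minutes. Incubate 200 µM protein, added last, in 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES for an hour at 37 °C. Use pH 7.0 for cones and tubes, since the acidity that suits HIV-1 cones would give you mostly spheres. Results vary between labs, so run your usual buffer alongside and inspect a grid from each before Thursday.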